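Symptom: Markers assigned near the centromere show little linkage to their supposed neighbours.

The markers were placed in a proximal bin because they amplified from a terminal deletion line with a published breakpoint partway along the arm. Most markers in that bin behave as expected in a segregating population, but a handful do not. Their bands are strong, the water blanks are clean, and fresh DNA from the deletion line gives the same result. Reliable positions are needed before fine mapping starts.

Likely cause: The line may retain a distal fragment that rejoined the broken chromosome and is too small to see by banding. Presence in that line then says little about distance from the centromere. Fresh extractions agree because the DNA really is there, and a single distal control usually lies outside the fragment.

Remedy: The decisive test is whether less deleted lines also carry the markers.

1. Verify the arm assignment on euploid, nullisomic and telosomic stocks.

2. Run the original line beside at least two independent lines with more distal breakpoints, including one broken just past the original. For an important gene, use the entire series. Do not rely on a larger deletion, because absence there merely mimics a position between the two breaks.

3. Keep a proximal call only if the original line and all the less deleted lines are positive. Assign a distal position when the original is negative and the remaining lines are consistent.

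4. When a marker is present in the original but missing from less deleted lines, set the original aside and place it from the others. It lies beyond the most distal breakpoint among the lines that lack it.

5. Repeat isolated exceptions, which may be assay failures. If many markers share one exception, record a rearrangement in that line and give them their own bin.

6. If you have many markers, try alternative line orders and adopt the one with the fewest cases of a larger deletion retaining what a smaller one lacks. Closely spaced published breakpoints may swap, lines with equal fraction lengths may differ, and some bins may be almost empty.

7. Compare the revised positions with an assembly, genetic map or radiation hybrid map before picking flanking markers. In a polyploid, the positions of homoeologues offer another check.

Limits: Most lines show no such fragment, and there is no established general error rate. A fragment containing none of your markers will go undetected. Rely on a line alone only after dense genotyping has verified its structure.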